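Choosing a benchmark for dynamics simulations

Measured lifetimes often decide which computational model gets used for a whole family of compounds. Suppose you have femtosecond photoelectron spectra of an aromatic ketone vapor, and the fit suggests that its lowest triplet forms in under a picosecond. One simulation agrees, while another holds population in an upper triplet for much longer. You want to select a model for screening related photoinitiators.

Before rejecting the slower model, establish whether the experiment could see that upper triplet. Ionization tends to leave the hole unchanged, so a deep hole demands a high cation state. If that state is unreachable, a slow step disappears and your benchmark favors the wrong model.

For each state, particularly triplets without low-lying singlet analogues, estimate electron energy as E(probe) − [E(same-hole cation) − E(state)], using that state's geometry. If any value is marginal or negative, postpone selection until transient absorption or a higher-energy probe has tested the timing.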